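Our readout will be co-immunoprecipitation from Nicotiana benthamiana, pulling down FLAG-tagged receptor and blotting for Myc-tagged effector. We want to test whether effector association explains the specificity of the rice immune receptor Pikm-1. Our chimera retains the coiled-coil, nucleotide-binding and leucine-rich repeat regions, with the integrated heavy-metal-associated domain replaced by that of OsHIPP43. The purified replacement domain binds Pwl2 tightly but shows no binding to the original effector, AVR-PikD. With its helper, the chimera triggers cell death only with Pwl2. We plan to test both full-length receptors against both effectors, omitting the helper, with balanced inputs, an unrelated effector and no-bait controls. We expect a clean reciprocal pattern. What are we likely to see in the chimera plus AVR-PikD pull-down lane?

An empty lane requires that AVR-PikD associate with neither the replacement domain nor the rest of the receptor, and that it not stick to the beads. The facts support these conditions unequally.

Bead binding is covered by the no-bait control, and unequal expression by balanced inputs. Omitting the helper prevents cell death from selectively depleting samples. The purified OsHIPP43 domain shows no AVR-PikD binding, which argues against a strong interaction at that site.

That leaves the rest of the receptor. The binding experiment did not include the coiled-coil, nucleotide-binding or leucine-rich repeat regions. The cell death assay included them, but it measures activation, and an effector can associate without activating. Neither result therefore shows that the full-length chimera fails to associate with AVR-PikD. That expectation rests on treating the domain that determines specificity as the only place of contact.

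There is reason to doubt this. All the retained regions come from a receptor adapted to recognise AVR-PikD, and an effector bound at the native integrated domain would lie close to some of them. Secondary contacts could survive the swap while being insufficient for signalling. Transient overexpression favours such weak interactions, and co-immunoprecipitation also captures associations bridged by plant proteins.

The controls would not remove this signal. An association particular to AVR-PikD and the Pikm-1 scaffold could leave both the unrelated-effector and no-bait lanes clean. It could then be mistaken for binding to OsHIPP43, although a receptor lacking the integrated domain would distinguish those explanations.

The likelier outcome is therefore a detectable AVR-PikD band in the chimera pull-down, possibly weaker than the matched pairs, despite the absence of cell death. This remains a prediction, since scaffold binding has not been measured here. The experiment should be run with a domain-deleted Pikm-1 added, and a band that persists with that construct should be read as association outside the integrated domain that is insufficient for activation.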